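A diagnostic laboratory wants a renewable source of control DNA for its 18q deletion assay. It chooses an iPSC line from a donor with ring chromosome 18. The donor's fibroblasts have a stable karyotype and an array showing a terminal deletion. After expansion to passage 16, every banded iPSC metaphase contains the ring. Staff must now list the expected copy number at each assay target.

**1. Can the list be written from these records?**

No. In iPSCs, a ring can break and lose or duplicate large segments while still looking like a ring, however stable the fibroblasts were. Banding resolves its contents poorly and samples only dividing cells. A target listed at two copies could really be at one.

**2. What should the laboratory measure?**

It should run a copy-number array with SNP probes on the actual passage 16 DNA and compare it with the donor profile. Each segment's log2 ratio L gives mean copy number C = 2 × 2^L, once noise and signal compression are calibrated on known regions. Two copies with chromosome-wide loss of heterozygosity indicate that a duplicate of the normal homologue has replaced the ring. Every new harvest needs its own array.

**3. Suppose a target has a calibrated L of −0.32. Is it a usable control?**

It suits neither a one-copy nor a two-copy control. C is about 1.6, so for a simple loss, the affected cell fraction is 2 − C, or roughly 40%. Accept only targets that fit one or two copies within noise.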